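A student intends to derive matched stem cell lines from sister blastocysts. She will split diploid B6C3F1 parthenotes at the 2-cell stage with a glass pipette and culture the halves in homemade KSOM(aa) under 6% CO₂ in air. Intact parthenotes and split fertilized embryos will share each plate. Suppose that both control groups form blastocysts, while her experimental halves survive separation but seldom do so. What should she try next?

Each control reproduces one element of the experiment, and neither reproduces the whole. Controls of this kind can expose a condition that is bad for everything, but they miss one that is inadequate only when two manipulations meet.

Here, successful controls would seem to clear the medium and leave her handling of the parthenotes to blame. She could spend weeks changing pipettes, or simply collect more oocytes, while keeping the factor most worth changing.

Separated 2-cell blastomeres of mouse parthenotes can largely fail in KSOM(aa) that supports both of her controls. The reason is unknown and the evidence comes from one laboratory, so there is no particular ingredient to adjust. She should replace the medium, starting with SAGE 1-Step and a second commercial single-step human IVF medium, such as Global. Each should receive about 25 split parthenotes from the same activations, at one blastomere per 75 µL for 72 hours, without oil or medium changes. The fraction of pairs giving two blastocysts, taken at its lower confidence bound, should then set the size of the derivation experiment.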